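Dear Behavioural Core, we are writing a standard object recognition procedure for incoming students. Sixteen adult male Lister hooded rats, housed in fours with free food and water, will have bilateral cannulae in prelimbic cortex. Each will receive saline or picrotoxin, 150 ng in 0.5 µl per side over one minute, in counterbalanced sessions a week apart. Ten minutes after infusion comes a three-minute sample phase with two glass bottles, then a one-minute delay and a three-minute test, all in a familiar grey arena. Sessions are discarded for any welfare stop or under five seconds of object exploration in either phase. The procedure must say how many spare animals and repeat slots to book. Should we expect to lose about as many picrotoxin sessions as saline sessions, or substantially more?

The main reason to expect unequal losses is that picrotoxin blocks GABA-A receptor channels and can cause seizures. However, 150 ng per side is a modest local dose, in a range generally subconvulsive in medial prefrontal cortex, which is less seizure prone than hippocampus or amygdala. A volume of 0.5 µl should act mostly locally, and each rat receives the drug only once, leaving little opportunity for kindling. A welfare stop is possible, but frequent stops are not a reasonable forecast.

Disinhibition could also increase locomotion or disrupt attention, drawing rats away from the bottles. That might alter discrimination, but exclusion requires less than five seconds of exploration in 180, and Lister hooded rats typically explore for tens of seconds. Even a substantial reduction would leave most above the threshold. The test ends about seventeen minutes after infusion, so the drug will probably be active in both phases, with that margin protecting each.

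The remaining conditions offer little that would amplify a drug effect. Free feeding avoids any influence of food restriction, and object exploration needs no hunger. The familiar arena reduces freezing and competing exploration of the surroundings, and nothing described supplies intense sound or flicker. Smooth glass bottles may hold limited interest, and handling around the short delay may unsettle some rats, but both apply equally under saline. Housing in fours lets cage mates chew dust caps and implants, which can cost animals, although counterbalancing spreads those losses, and any waning interest in the second week, across treatments.

The procedure should therefore expect about as many losses under picrotoxin as under saline, with few in either. Confidence is fairly high, although a small excess cannot be excluded. Assuming for planning that about 10% of the 32 sessions are lost, book four repeat slots with fresh objects, available to either treatment, and two spare cannulated rats for implant or placement failures.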